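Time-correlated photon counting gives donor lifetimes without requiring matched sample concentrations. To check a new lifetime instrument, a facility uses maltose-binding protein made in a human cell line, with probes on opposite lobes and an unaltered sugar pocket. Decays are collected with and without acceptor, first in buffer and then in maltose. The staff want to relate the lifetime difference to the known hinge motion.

Each molecule is open or closed, so the amplitude-weighted lifetime is τ = (1 − f)τ_open + fτ_closed, where f is the closed fraction. Saturating maltose therefore changes it by (1 − f₀)(τ_closed − τ_open), where f₀ is the fraction closed beforehand.

Washing supposedly makes f₀ zero. However, limited evidence suggests that a mammalian host ligand stays bound even through ion exchange, making f₀ nearly one and erasing the change.

Lower f₀ by weakening the pocket with W340A. Its Kd is about 280 µM, so 10 mM maltose gives f ≈ 10/10.28 = 0.97. Confirm a saturable shift of roughly the predicted size before assigning τ_open.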